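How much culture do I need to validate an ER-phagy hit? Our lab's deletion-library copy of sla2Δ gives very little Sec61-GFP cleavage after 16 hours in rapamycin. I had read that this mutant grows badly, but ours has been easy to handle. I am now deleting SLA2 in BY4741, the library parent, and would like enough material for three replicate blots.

Best answer: The natural move is to reuse the screen's volumes and timing, but your remake will probably be too sick. An unexpectedly healthy library strain may have picked up a suppressor during passaging, and matching the background will not reproduce it. Severe actin-patch mutants, such as fresh end3Δ, die extensively in overnight rapamycin. More culture cannot help, because death itself distorts reporter delivery and cleavage.

Spot the parent, library strain and new knockouts at 25 and 37 °C. If only the new ones are temperature sensitive, suspect suppression, although that does not prove it. Measure their dead fraction early and late in rapamycin, as I have no reliable figure for it.

Meanwhile, build an auxin-inducible degron. If the knockouts die, give the degron strain 250 µM auxin for 90 minutes, confirm depletion, and add 200 ng/mL rapamycin. Depleted cells can also die overnight, so score the percentage of Atg11 puncta overlapping Atg40 at zero and three hours. Vehicle and auxin-treated no-degron controls should roughly triple, whereas a defect blunts the rise.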